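Seeing a larger patch of pacemaker reporter in a zebrafish heart, most developmental biologists would infer more pacemaker. But the reporter also labels epicardium, the heart's outer layer. In fish lacking both nr2f1a and isl1, epicardial cells build up and create that patch although the pacemaker is gone.

Food microbiologists make a comparable inference when a standard PCR pattern says that Listeria is serotype 1/2b. Certain 4b and 1/2a strains yield the same pattern while keeping their own surface antigens, and so get filed wrongly. Both fields need evidence unrelated to the original marker.

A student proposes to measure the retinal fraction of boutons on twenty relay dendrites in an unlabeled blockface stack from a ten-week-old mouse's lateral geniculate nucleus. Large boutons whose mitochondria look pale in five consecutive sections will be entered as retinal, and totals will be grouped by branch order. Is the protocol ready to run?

Notice that membership again depends on a single test, which will overcount whenever outsiders can pass it. Match the parts:

- **The test** is reporter signal, a band pattern or, here, a large, pale bouton.
- **The outsiders** are epicardium, other serotypes or, here, interneuron dendritic terminals (F2 boutons).
- **The false finding** is extra pacemaker, extra 1/2b or, here, extra retinal input.
- **The independent evidence** is a second cell marker, serology or, here, wiring.

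The protocol needs an addition. F2 boutons overlap retinal ones in volume and may have pale or ambiguous mitochondria, so even five sections of pallor leave the identity putative. Since other labs' results are mixed, the student should check how often this happens locally. Remove the size cutoff, which can lose small retinal boutons. Examine every pale or ambiguous bouton all round, calling it F2 if it receives as well as makes synapses, and trace the others to exclude interneuron parents. Report the number of F2s found, and give a range running from accepted candidates alone to accepted plus unresolved ones, each divided by all boutons.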